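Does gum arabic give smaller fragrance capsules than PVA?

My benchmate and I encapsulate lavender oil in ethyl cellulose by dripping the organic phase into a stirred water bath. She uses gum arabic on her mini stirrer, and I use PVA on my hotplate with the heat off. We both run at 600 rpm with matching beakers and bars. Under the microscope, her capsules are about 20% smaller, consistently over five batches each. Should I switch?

Best answer: Declaring gum arabic the winner would credit it with a difference that your stirrers might have produced. Different models at one nominal speed can give mean diameters that differ by around a third, which is enough to cover your gap. Five consistent batches offer no protection, because all five carry the bias of the plate beneath them. Nor does it help to argue that the dials could hardly be that far off, since the setting does not tell you what agitation the liquid receives.

Swap plates and make three more independent batches each, keeping the beakers, bars and dripping procedure fixed. Measure a couple of hundred capsules per batch. Using one mean per batch, fit log(mean diameter) = stabilizer + stirrer + interaction.

If gum arabic gives smaller capsules on both plates, switching is justified. If the small capsules stay with the mini stirrer, the hardware explains them. If the benefit varies by plate, quote each value separately.

There is little evidence on which stirrer types give smaller particles, so let the swap establish the direction and amount.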